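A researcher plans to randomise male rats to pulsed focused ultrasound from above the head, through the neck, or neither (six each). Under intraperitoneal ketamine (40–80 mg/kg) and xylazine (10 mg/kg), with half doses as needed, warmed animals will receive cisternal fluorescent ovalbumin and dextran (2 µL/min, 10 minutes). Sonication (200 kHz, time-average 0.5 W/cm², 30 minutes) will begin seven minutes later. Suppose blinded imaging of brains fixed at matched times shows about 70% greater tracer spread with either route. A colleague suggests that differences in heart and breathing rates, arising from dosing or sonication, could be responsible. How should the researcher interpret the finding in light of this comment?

The researcher should conclude that sonication by either route increased tracer spread in these anaesthetised rats, provided the difference clearly exceeds the scatter between animals.

Heartbeat, breathing and anaesthetic depth do influence cerebrospinal fluid transport. However, the rats were randomised, warmed and dosed under the same rules, so variation in dosing should mainly add noise. To create a 70% increase, it would have to be large and happen to favour both sonicated groups over the controls, and nothing in the design suggests that. Matched fixation times and blinded imaging further protect the comparison.

Any change in heart or breathing rate caused by sonication would be part of how the treatment works, so it would not be a confounder. A large change is also unlikely at this low intensity, and exposures through the head and neck would have to provoke similar responses despite crossing different structures. Recording the rates would help describe the mechanism, but the finding that ultrasound enhanced transport stands.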